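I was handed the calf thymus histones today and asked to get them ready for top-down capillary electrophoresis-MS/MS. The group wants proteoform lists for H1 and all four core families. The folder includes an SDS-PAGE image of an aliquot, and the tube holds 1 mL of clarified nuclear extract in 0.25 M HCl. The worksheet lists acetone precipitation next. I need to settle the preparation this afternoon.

A snap judgment would wrongly strike acetone from the worksheet just because the job involves intact histones and H1. The trouble I remember belongs to histones recovered from gel slices in alkaline SDS solution. There, acetone can leave H1 unseen and put +98 Da satellites in the spectra, apparently through base-promoted condensation of the solvent. For that material I would switch to roughly 25% trichloroacetic acid.

What is actually in my tube? It is a hydrochloric acid extract. Only an aliquot went onto the gel, so my material has never met SDS or basic elution buffer. The conditions behind that worry are missing, and I have no reason to change a standard preparation.

I will transfer the extract to a larger solvent-resistant tube, mix in ten volumes of chilled acetone, and leave it overnight in the spark-free freezer. Tomorrow I will pellet the protein, wash it with acetone, dry it thoroughly and dissolve it. After my usual check of protein recovery, it can go to the instrument.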